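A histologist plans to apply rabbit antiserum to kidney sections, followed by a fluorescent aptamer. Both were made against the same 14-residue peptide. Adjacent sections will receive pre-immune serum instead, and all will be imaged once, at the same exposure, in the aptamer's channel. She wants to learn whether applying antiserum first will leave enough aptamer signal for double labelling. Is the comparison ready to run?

Unequal photobleaching might come to mind, but every section receives a single identical exposure. More interesting is the resemblance to a specificity test, in which one reagent is expected to exclude another. Such tests mislead when the reagents occupy different sites and persistent signal is read as binding to another molecule. Antibodies can cluster on half of a 14-residue peptide, leaving a perfectly good aptamer free to bind the remainder.

That may well happen on these slides. However, the histologist is asking only how much signal remains, and she measures that directly. Whatever explains the persistence, the answer is the same, and no verdict on specificity depends on it.

She should run the comparison as planned, measuring matched regions in each pair of sections. If the aptamer stays bright after antiserum, she can use that order for double labelling.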